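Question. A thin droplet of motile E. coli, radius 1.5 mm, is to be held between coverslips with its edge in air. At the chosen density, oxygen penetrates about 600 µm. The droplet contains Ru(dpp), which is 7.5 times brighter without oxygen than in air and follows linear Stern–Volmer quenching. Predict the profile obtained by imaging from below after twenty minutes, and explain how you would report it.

Model answer. The process being measured can also alter the material through which it is viewed. Any resulting loss of light will be booked as a change in the analyte. Thus crosslinking in tissue-matrix gels can appear negative, because the reagents reduce the matrix's native fluorescence, possibly by oxidising it.

Here the mechanism is sedimentation. The radius exceeds the penetration length, so the centre becomes anoxic, and its cells stop swimming and settle across the light path. Apparent oxygen will fall inward to about zero, then falsely rise. If scattering halved the signal, for example, zero would read as (2 − 1)/6.5, or about 15% of air saturation.

I would report no intensity-derived values for this core, since even density-matched standards fail to reproduce settled cells when well mixed. I would delineate it from bright-field in each frame, confirm immotility at high magnification, and show it as inferred anoxic. Only in the motile shell would I use c/c_sat = (7.5/F − 1)/6.5, where F is background-corrected intensity relative to the air-saturated signal.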